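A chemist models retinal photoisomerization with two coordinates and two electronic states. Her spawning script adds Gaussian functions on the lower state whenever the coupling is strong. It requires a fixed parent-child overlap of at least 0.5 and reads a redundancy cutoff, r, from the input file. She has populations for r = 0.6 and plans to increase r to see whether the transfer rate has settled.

Population can transfer only into functions that have been accepted. Let P be a candidate's absolute overlap with its parent at spawning, and D its largest absolute overlap with existing functions after back-propagation. Acceptance requires P to exceed a minimum, m, and D < r.

FMS90 imposes m = r = omax, so increasing omax can exclude previously acceptable children and retard transfer.

Here m remains 0.5. Any given candidate that passes at one r therefore passes at a larger r. She can increase r as planned, keeping the initial conditions fixed, until the populations settle.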